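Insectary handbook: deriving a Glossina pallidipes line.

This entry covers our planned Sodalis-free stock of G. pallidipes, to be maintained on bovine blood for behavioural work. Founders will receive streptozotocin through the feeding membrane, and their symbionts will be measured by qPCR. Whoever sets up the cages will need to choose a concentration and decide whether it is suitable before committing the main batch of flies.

A normal Wigglesworthia count does not establish that a female can breed. In laboratory G. morsitans morsitans on horse blood, 2.5–20 µg/ml leaves that count unchanged but atrophies the ovaries, ending deposition after one cycle. That is reason to check fertility directly in our species and diet.

1. Start a small group on 0.5 µg/ml in every meal. This is the best starting bet because it preserves fecundity and clears offspring in G. m. morsitans.
2. Compare larvae per surviving female with a group on untreated blood for at least two cycles, because sterility can follow a successful first birth.
3. Screen offspring for Sodalis by qPCR and microaerophilic culture, since they will found the stock. Include untreated positive controls.
4. Compare other symbionts' copies per host genome with age-matched controls, because losing Wigglesworthia also harms fertility.
5. Reduce the dose if fecundity or those symbionts suffer. Raise it cautiously if Sodalis persists, staying below 2.5 µg/ml and repeating the counts, since intermediate doses cannot be assumed safe.

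Commit the main batch only to a dose that gives both continued breeding and cleared offspring.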